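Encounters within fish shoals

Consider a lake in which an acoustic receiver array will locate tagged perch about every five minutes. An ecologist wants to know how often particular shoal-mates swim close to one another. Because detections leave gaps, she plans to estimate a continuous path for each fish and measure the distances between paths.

Filling gaps cannot be assumed only to add encounters. In GPS-tracked wild pigs and mule deer, it can erase some pairs' contacts entirely, which is reason to check in perch.

Divide the record into five-minute windows. Mark each window for any encounter, once from measured positions and once from estimated paths, holding the detections, timestamps, distance limit, time tolerance and observation days constant. Subtract the two rates for every pair, because a lake-wide increase could hide individual declines. Any shoal-mates whose rate falls should appear in the results with both estimates.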